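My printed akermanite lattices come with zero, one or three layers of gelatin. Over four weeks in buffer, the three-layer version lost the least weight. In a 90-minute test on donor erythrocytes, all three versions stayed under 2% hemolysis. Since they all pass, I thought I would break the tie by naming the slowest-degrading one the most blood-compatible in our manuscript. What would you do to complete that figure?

I would add a direct measurement of lysis after a full day. Akermanite is still changing the buffer at 90 minutes, and lattices that all pass then could range from nearly harmless to strongly hemolytic later. Weight loss cannot break the tie, because a faster-degrading scaffold can be the gentler one.

Assign each version three tubes for 1 hour and three for 24 hours. A sensible, though unproven, loading is 90 mg of lattice with 0.9 mL of 1% washed cells in sterile PBS, at 37 °C. Since cells weaken and lattices shed, incubate saline negatives, water positives and cell-free lattice blanks for each duration.

Clear the supernatants with two spins and take blank-subtracted A541 − A700. Plot 100 × (lattice − negative)/(positive − negative), always using controls of the same age. Note the pH, and check for hemoglobin loss by soaking lattices in dilute lysate for a day.

Put both times in the figure and rank by the second. Support for this effect is still modest, so confirm it across donors and describe the ranking as in vitro.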